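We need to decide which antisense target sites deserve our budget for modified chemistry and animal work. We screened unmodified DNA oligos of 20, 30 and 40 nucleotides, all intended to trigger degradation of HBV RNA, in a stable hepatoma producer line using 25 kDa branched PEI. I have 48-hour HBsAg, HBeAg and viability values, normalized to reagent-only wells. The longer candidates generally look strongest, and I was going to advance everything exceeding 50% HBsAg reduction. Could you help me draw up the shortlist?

Hold the order until you have a non-targeting complex for each length. Short DNA and branched PEI together can reduce secreted HBsAg enough to pass your cutoff without recognizing any target. Your ranking may therefore reflect length more than target site.

1. Anticipate the background. At 30-40 nucleotides, expect roughly 40-50% of untreated HBsAg to remain, with HBeAg and viability near normal. At 20 nucleotides, expect the loss to depend on dose. These estimates rest on limited evidence, largely from one line, so measure your own.

2. Rerun the candidates beside non-targeting oligos matched in length, strandedness, backbone, dose and PEI-to-DNA mass ratio. Include untreated wells. This step matters most. Reagent alone, naked DNA and plasmid complexes all lack the activity, whereas a scrambled oligo in PEI should retain it.

3. Give candidates and controls the same dilution series. Background from longer oligos can stay nearly flat, so using less may not eliminate it.

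4. Repeat with another carrier, verifying delivery with a fluorescent oligo. Favor a reagent whose non-targeting wells resemble untreated wells.

5. Rank on 1 − T/C, where T is the candidate signal and C is its matched control. As an illustration, a 40-mer leaving 36% against a control leaving 45% achieves only 20% specific knockdown. A 20-mer leaving 54% against 90% achieves 40%, yet your cutoff would discard it. The formula assumes multiplying effects, so tabulate T and C against untreated too.

6. Measure the target RNA and review HBeAg. A fall confined to HBsAg and seen only with PEI implicates the complex. Do not use HBeAg as a normalizer until you have shown it is stable, since both antigens can fall in infection or plasmid-based models, including mice.

Fund the sites that beat their controls on both RNA and antigen and remain active in the second carrier. Establish fresh baselines when you change chemistry, because these expectations are untested for modified backbones, siRNA and linear PEI.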